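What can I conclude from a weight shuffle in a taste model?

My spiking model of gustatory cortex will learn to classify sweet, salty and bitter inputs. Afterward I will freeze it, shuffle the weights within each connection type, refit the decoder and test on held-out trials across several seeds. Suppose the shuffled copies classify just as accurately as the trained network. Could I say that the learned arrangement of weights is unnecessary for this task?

**Best answer:** Yes. Shuffling misleads when accuracy collapses and someone concludes that the improvement required learned connectivity. That claim needs testing against a never-trained network with the same final excitation/inhibition balance, since stronger inhibition alone can supply the gain.

In your scenario, accuracy survives. You have removed the learned arrangement and the network still does the job, which directly shows that the task can be done without it. No extra control is needed for that statement. Report the trained and shuffled accuracies, and conclude that classifying these tastes does not need the learned arrangement.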